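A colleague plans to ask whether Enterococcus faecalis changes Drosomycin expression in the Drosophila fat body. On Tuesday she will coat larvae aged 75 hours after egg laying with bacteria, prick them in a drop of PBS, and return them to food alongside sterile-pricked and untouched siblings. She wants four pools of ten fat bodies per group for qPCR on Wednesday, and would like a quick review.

The PBS drop could leave her short of material, because larvae of this age can expel gut and fat body through the puncture. Mineral oil may keep them intact and is the first change to try if organs come out. She should do the bacterial coating before transferring larvae into oil.

Before Tuesday, she should alternate about 30 pricks in each medium, matching the needle, position and chilling, then count intact survivors with clots a day later. If oil comes out clearly ahead, she should use it for every group.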